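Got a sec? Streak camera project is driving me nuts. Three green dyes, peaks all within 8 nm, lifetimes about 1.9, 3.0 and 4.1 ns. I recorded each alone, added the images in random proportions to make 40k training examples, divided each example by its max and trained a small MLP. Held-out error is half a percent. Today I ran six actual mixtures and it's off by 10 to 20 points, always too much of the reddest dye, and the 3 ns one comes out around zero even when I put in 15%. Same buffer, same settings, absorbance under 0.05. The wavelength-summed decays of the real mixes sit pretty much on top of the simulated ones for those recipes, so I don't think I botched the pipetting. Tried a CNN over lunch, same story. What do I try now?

Try normalising each wavelength channel separately. Dividing the whole image by its max preserves the spectrum, so the network probably leans on tiny spectral differences that real mixtures don't quite reproduce. With peaks within 8 nm, a little extra red looks like extra red dye, while your matching decays suggest the lifetime information is sound. Your held-out set reuses the same three images, so it can't reveal this, and a CNN inherits the same weakness.

1. Subtract the dark image, crop each decay from its peak, and mix the references at their true relative brightness. Only then drop the dim channels with one fixed mask, since scaling amplifies their noise, and divide each remaining decay by its peak height. A smooth polynomial through the channel maxima steadies those heights. Retrain and treat the real images identically. The gain isn't guaranteed, so compare both versions on your six mixtures.

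2. Overlay the time-summed spectra of the real and simulated mixes. If you see a sideways offset, slide the real images along wavelength a pixel at a time and rerun the old network. If one shift fixes all six, suspect drift.

3. Rerun the pure dyes and one mixture back to back, without touching the slit, grating or cuvette holder. Changed pure spectra confirm drift, and a lamp line will tell you whether the instrument or the dye changed. Compare the rising edges too. If things move, train with wavelength shifts of about 2 nm either way, mostly shared by all three dyes, plus your observed time jitter, slight width changes, background and realistic noise.

4. Cross-check by non-negative least squares using the three reference images, with wavelength and time offsets free, though spectral mismatch can bias this too. A residual that changes sign across the peak signals a remaining shift.

If errors persist, train on the wavelength-summed decays, since those already agree. Expect poorer precision on the 3 ns dye, because a blend of 1.9 and 4.1 ns mimics it closely, which also makes it easy to lose. Judge the final version on new mixtures from another day, including one without that dye and one with 15%.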